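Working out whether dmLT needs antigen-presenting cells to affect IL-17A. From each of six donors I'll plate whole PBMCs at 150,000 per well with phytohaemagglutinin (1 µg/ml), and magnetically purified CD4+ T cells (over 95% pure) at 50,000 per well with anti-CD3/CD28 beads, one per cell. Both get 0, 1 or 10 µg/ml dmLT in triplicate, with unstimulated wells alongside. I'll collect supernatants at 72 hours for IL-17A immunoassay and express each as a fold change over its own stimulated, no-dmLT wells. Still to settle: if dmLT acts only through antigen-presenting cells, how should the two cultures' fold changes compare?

Picture a memory CD4+ T cell in each well. Among PBMCs, it is clustered by phytohaemagglutinin with monocytes that are taking up dmLT. Over the following hours, those cells can change their costimulation and release cytokines such as IL-1β and IL-23, leaving time for extra IL-17A to accumulate by 72 hours. In the purified well, the T cell meets a bead, receives CD3 and CD28 signals and makes some IL-17A. It may bind dmLT too, but under your assumption that does nothing to its output.

The two cells do experience different stimuli, and normalising each culture removes differences in baseline without equalising responsiveness. If beads drove IL-17A to its ceiling, they could conceal a direct dmLT effect. That would require almost no headroom, whereas bead-stimulated cells can generally make more IL-17A when given Th17-supporting cytokines. It also cannot alter this prediction, since with no direct action the purified cells should stay flat under either stimulus. It matters more when arguing backwards from a flat result, where adding autologous monocytes to the bead cultures would strengthen the conclusion.

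The purified T cell might also meet a contaminating antigen-presenting cell. Your purity allows up to 2,500 other cells per well, but only some will be monocytes or dendritic cells, compared with roughly 15,000 to 30,000 monocytes in the PBMC well. They would need to deliver comparable help at a small fraction of that number, so a slight rise is plausible but a matching response is unlikely.

If dmLT acts only through antigen-presenting cells, expect PBMC fold changes above one, probably larger at 10 than at 1 µg/ml unless the response has plateaued, and purified CD4+ fold changes near one at both doses. The size of the PBMC increase will vary among donors, but the paired comparison should favour the PBMCs.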